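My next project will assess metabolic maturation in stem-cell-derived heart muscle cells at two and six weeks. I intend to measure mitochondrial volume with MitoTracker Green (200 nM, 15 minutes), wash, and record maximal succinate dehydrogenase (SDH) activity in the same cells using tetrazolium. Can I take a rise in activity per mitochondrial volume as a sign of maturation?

Check the staining first, as this loading can lower maximal SDH activity in some cultured muscle cells despite thorough washing and an artificial electron carrier. Compare identically imaged unlabelled, mock-loaded and dye-loaded wells from a few differentiations.

If nothing drops, keep the dye. If mock loading also lowers activity, modify the procedure and retest. If only dye loading does, try matrix-targeted GFP, verified against untransduced cells. Choose GFP too if you can't check. It can give larger volume densities than MitoTracker Red, so compare your two ages using a single label.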